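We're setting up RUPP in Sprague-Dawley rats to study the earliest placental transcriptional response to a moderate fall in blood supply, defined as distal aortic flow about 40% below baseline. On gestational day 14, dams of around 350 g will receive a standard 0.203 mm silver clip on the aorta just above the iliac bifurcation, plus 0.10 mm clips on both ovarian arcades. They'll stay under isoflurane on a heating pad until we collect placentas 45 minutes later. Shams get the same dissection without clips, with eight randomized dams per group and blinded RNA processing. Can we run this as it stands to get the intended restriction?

What could distort the result at 45 minutes? Isoflurane and laparotomy alter blood pressure and gene expression, but the shams share both. The pad limits cooling. The ovarian clips limit compensation from above. Is the interval too short? Immediate early genes can respond within it. So my concern is the size of the insult.

Does this clip really remove 40% of flow? That figure is conventionally attached to RUPP, but the model is usually assessed around day 19. By then collaterals and vascular remodeling have had five days to restore supply. I can't assume the same reduction holds in the first hour.

What does the geometry suggest? The distal aorta in a dam this size is roughly a millimeter or more across. The clip flattens it into a 0.203 mm gap, and two thicknesses of wall must fit inside. That leaves a very narrow slit. Small differences in wall thickness could nearly close it. Hindlimb paralysis is a known complication of RUPP, which fits with severe ischemia in some dams. Any fall in pressure under isoflurane would reduce flow further.

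Would the experiment reveal this? Probably not. Near occlusion would also induce stress and hypoxia genes, and would separate cleanly from shams. It could even suppress transcription of genes that respond to moderate restriction. Anesthetized dams can't show hindlimb weakness, and blinding can't correct the dose.

I therefore wouldn't run it as it stands. I think an initial reduction well beyond 40% is likely, though I can't give its size. First, pilot a few dams with a transit time probe on the distal aorta, recording baseline and all 45 minutes with the ovarian clips placed. Then use a wider clip or adjustable occluder to hold each experimental dam near 60% of her own baseline flow, with the same probe placement in shams.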